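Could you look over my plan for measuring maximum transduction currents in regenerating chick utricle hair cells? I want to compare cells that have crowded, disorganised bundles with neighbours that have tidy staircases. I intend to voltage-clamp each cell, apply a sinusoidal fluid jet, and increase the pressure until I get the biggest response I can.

Keep the pressure moderate, because forcing malformed bundles can separate their rows. Instead, try two identical bursts with a step toward the tallest row between them, in both groups. In immature Gipc3-knockout mouse inner hair cells, such a step reveals current that the sinusoid alone misses, and your chick cells might share that behaviour. Report both currents and the ratio of the second mean response to the first. Interleave pairs without the step, and compare small test responses before and afterward. Keep the step if it produces the gain and the bundles recover.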